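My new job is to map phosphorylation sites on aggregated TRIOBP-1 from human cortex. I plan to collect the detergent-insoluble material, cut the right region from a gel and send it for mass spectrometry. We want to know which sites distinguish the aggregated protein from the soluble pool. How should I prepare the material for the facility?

An actin-binding protein need not be aggregated to end up in a pellet. For TRIOBP-1, washing can even reverse the answer: in certain cortex samples, schizophrenia and depression donors have less than controls in mild pellets, but are positive much more often in stringent ones. Sites mapped from a mild pellet might therefore belong to functional protein.

I will pilot dense sucrose, salt with DNase, and two 0.5% sarkosyl washes on brain containing a known aggregate. Once blots show that actin goes and the aggregate stays, I will submit cortex prepared that way.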